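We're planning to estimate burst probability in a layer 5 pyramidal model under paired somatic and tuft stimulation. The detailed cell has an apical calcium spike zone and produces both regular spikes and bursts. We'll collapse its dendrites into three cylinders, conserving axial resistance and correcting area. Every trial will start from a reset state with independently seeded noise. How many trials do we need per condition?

Correlated trials would be the usual concern, but resetting and independent seeds dispose of that. I'd look instead at the geometry, because you're measuring a conversation between two spike initiation zones while altering the cable that carries it. Collapse makes that cable shorter, and firing patterns that need a particular degree of separation may not survive.

In neocortical pyramidal models, a short trunk can prevent evoked calcium spikes, even with extra calcium conductance. You could obtain a very precise burst probability near zero, and wrongly decide that pairing is ineffective. The direction is specific to the cell: a shortened Purkinje model keeps its bursts and loses tonic firing.

So establish that shortening hasn't removed a mode before counting trials. Put one long, thin compartment with active apical properties between the soma and the dendritic chain. This repairs the Purkinje model, but needs testing in yours. Start with a total length near the original distance to the calcium zone, and scan in both directions at your axial resistivity, because excessive length can abolish bursts too. Update the area correction at every length. Compare regular spiking, bursting and dendritic voltage with the detailed cell, including responses to your tuft input, since the added cable isn't anatomical.

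Once those agree, 400 trials per condition will give a 95% interval no wider than about five percentage points either side.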